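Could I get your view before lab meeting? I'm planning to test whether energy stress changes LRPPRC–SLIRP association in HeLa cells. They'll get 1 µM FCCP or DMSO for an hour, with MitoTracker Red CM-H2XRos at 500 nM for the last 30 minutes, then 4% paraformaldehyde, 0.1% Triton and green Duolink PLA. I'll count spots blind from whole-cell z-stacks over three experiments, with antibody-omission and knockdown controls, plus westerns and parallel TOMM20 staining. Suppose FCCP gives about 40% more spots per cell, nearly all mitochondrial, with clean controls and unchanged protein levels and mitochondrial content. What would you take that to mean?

Your controls would convince me that the spots depend on the intended proteins, and the westerns and TOMM20 would make extra protein or extra mitochondria unlikely explanations. FCCP will fragment the network, which could separate spots that previously merged, but whole-cell stacks should limit that unless the signal is crowded. Red bleeding into green also seems an unlikely cause, since it should be strongest in the DMSO cells and would show up with antibody omission.

What holds my attention is the order of additions. CM-H2XRos has to be oxidized to a cation, which then accumulates according to membrane potential. You add it after half an hour of FCCP, so control mitochondria should load heavily and treated ones poorly. Its chloromethyl group reacts with protein thiols, and at 500 nM outside the cell, the matrix concentration could be very high. LRPPRC and SLIRP sit in that compartment. Your two groups would therefore differ in how much reactive dye surrounds the complex, as well as in energy state.

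That dye could hinder antibody binding, disturb the complex or the mitochondria before fixation, or dim nearby green signal enough to push spots below threshold. Any of these would lower the DMSO count, and a loss of just under 30% there would appear as your 40% increase. Knockdown and omission controls would still look clean, and total protein would be unchanged. Since these two proteins normally form a stable complex, I would also be slow to assume there is a large free pool waiting to associate.

So I would read the result as more detectable PLA signal, with increased association not yet established. I can't say the dye will interfere, but I am confident the loading will be unequal. Run the FCCP and DMSO comparison without MitoTracker, using TOMM20 for localization. If the increase persists, you have a reasonable case for altered proximity or accessibility of the pair after uncoupling.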